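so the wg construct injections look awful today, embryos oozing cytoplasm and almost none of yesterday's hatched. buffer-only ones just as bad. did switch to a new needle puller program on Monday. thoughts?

It's almost certainly the new needles. Buffer alone is just as bad, which clears the wg construct, and oozing straight after a puller change suggests tips that are too wide or blunt and are tearing the embryos.

Go back to the old program and inject about 50 embryos with buffer using each needle type. Leave another 50 mounted and oiled but uninjected. You'll see any difference in leakage within minutes, and hatching will confirm it tomorrow.

Here is what I'd check, in order:

1. Look at the tip, next to an old needle if you have one. You want a fine, gradual taper and a sharp opening of about a micron or two, which enters with barely a dimple. Open it by gently touching a coverslip edge under oil, and discard any that break wide. If the old settings no longer give that shape, inspect the filament and rerun the ramp test if your puller has one.
2. Reset the injection volume, because a wider opening delivers much more at the same pressure. Test a droplet in oil, then reduce the pressure or pulse time until you see only a small clearing at the posterior. Make sure the needle isn't flowing between pulses.
3. Adjust the drying if the old needles cause leaks too. Embryos that are too turgid spurt when pierced, so if you dechorionate and desiccate, add a minute or two at a time. Wrinkled, flabby ones have gone too far.
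4. Check the handling if even the uninjected embryos fail to hatch. Shorten any bleach step, rinse well, try fresh halocarbon oil and keep the slides in a humid chamber.

I'd hold off on the wg DNA until buffer injections give your usual hatch rate, or roughly half or better. Keep any larvae from the bad batches, since they could still give transformants, but plan on repeating those injections.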